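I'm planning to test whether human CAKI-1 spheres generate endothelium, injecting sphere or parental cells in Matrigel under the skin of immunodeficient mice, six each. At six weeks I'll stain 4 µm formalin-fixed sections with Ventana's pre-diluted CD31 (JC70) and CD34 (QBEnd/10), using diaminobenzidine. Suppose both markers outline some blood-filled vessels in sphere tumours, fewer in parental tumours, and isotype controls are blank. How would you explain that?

Let's draw the graft with two possible sources of vessel lining: mouse endothelium growing in, and the human cells we injected. Most vessels will be mouse, so we first ask whether these antibodies could be showing us those. If they did, better host vascularisation of sphere tumours would explain everything. But JC70 and QBEnd/10 recognise human CD31 and CD34 and do not appreciably stain the mouse proteins in routine paraffin sections. We would need two separate antibodies to cross-react, which is unlikely. Vessels in the surrounding mouse skin give us a built-in check and should be negative.

Next, both are mouse monoclonals, so the anti-mouse detection reagent could pick up host immunoglobulin in vessels, and red cells could develop diaminobenzidine through their peroxidase activity. Either would also appear with the isotype controls. Those are blank, so we can set this background aside.

Then we ask whether these could just be carcinoma cells bordering pools of blood. Such channels are typically negative for CD31 and CD34, whereas we have both markers outlining vessels. That supports an endothelial phenotype, and the blood inside suggests a connection to the host circulation. An established line like CAKI-1 also brings no donor endothelium with it, so the tumour cells are our only plausible human source.

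We would therefore explain the result as CAKI-1 cells giving rise to endothelial-like cells that line some of the tumour's vessels, with sphere cells doing so more readily than parental cells. The staining does not tell us whether sphere culture selects cells with that ability or induces it, or what share of the whole vasculature they supply. Co-staining with a human nuclear marker and mouse-specific CD31 would confirm the origin cell by cell and give that share, but the reading stands on the planned stains.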